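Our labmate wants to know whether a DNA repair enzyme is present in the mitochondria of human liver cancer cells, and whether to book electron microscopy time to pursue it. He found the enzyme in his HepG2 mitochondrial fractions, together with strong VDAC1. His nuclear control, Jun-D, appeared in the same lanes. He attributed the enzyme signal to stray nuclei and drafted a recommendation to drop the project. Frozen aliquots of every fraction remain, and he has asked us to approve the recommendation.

Jun-D, like c-Jun, resides in both the nucleus and the mitochondria of HepG2 cells. It can appear in mitochondrial fractions that contain no detectable nuclear chromatin, so it gives him no grounds for dismissing the enzyme band. The recommendation should wait for one more blot.

He should thaw the aliquots, run 15 µg of each, and probe for histone H3 alongside the enzyme, VDAC1 and tubulin. H3 decides the question of carryover, provided that it gives a strong signal from the nuclei.

If H3 is readily seen among the mitochondria, the enzyme's location remains unknown, and he needs a gentler preparation or another low-speed spin. If H3 is essentially absent even on prolonged exposure, while VDAC1 is enriched and tubulin is faint, stray nuclei become an unlikely explanation and the project deserves to continue.

That outcome would justify the microscopy without proving residence, because endoplasmic reticulum and other organelles also enter these pellets. To claim that the enzyme is mitochondrial, he needs independent support, such as immunogold counts over mitochondria compared with a secondary-only control.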